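What does a strict filter throw away?

In heat-sensitive cell lines, searching only essential genes for subtle mutations can miss the cause. A gene that is unnecessary at normal temperature may become vital in the heat, so its outright loss can be responsible.

In studies of parent-specific DNA methylation, scoring only catalogued intervals can understate how much is lost, because the real region may continue past its listed ends. Each filter mistakes the usual description for the full range.

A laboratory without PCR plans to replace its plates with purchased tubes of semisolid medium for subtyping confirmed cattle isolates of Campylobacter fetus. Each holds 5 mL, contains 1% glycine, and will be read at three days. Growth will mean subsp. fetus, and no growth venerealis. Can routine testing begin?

Again, a fixed requirement may shut out a group's less typical members.

| Sought | Requirement | Missed |
|---|---|---|
| Causal mutation | Essential gene | Dispensable gene |
| Methylation loss | Inside interval | Flanking sites |
| Venerealis | Inhibited at 1% | Tolerant strains |

The likely error is too few venerealis reports. On plates, that subspecies can tolerate 1.1%, so growth at 1% is insufficient to name fetus. Tubes may have a different limit.

Before starting, compare tubes and plates at 0, 1.0, 1.1, 1.2, 1.3 and 1.5%, using genetically typed fetus, venerealis and biovar intermedius. All should grow without glycine, and only fetus above 1.1%. Use a medium that meets this check, and require growth above 1.1% for presumptive fetus.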